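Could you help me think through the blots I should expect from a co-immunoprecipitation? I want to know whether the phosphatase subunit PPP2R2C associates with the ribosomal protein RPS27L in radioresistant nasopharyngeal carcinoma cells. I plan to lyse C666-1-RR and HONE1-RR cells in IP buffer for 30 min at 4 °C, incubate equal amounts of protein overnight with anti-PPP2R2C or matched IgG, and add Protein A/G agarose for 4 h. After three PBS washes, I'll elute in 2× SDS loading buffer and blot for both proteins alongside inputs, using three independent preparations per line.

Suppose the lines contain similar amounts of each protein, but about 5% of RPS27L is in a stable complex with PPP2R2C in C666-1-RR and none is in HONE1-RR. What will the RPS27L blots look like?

You should see an RPS27L band at roughly 10 kDa in the anti-PPP2R2C precipitate from C666-1-RR, and little or nothing in that from HONE1-RR. Both inputs should show similar bands, and both IgG lanes should be essentially blank, across all three preparations.

A stable complex should survive the overnight incubation and PBS washes. At most about 5% of the RPS27L will be recovered, so the band could approach the strength of a 5% input lane if you load the whole eluate, and will be weaker with incomplete capture. It runs well below the antibody's light and heavy chains.

Ribosomal proteins can be sticky, but binding to beads or IgG would also appear in the control lanes. Direct recognition by the PPP2R2C antibody would appear in HONE1-RR, which contains just as much RPS27L. Neither would produce a band confined to the C666-1-RR precipitate. With comparable PPP2R2C recovery from both lines, that pattern supports an association in C666-1-RR and none detectable in HONE1-RR.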